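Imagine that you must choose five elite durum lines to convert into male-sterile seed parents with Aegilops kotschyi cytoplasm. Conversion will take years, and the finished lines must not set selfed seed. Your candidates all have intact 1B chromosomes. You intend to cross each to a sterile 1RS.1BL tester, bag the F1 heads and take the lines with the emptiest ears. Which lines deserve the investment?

Empty ears are too little evidence. Some bread wheats and spelts give almost seedless F1s with the Pavon 1RS.1BL tester in this cytoplasm. Backcross once, and plants with that same single 1B set around 2 seeds per spikelet, just as a one-copy restorer should. My own hunch is that the rest of the F1 genome masks the restorer. Your durums could hold the same surprise, so find out early.

Put pollen from the tester's maintainer on each sterile F1. Keep the offspring with one intact 1B and one 1RS.1BL, bag their heads, and count seed beside single-copy restorer, sterile and normal-cytoplasm controls. Where they stay sterile, try another backcross and a second tester.

Where fertility returns, you have a chromosome capable of restoring. That does not tell you how it would behave in the finished durum, but it is a risk you can avoid. Set those candidates aside, pick your five from the ones that stay sterile, and bag heads in every generation of conversion.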